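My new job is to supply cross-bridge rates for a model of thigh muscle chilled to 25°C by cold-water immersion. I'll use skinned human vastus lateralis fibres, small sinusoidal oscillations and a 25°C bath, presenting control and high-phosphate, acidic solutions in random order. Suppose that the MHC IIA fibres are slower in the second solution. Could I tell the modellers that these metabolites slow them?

I'd be drawing a physiological conclusion from a measurement below normal body temperature. That goes wrong when a condition picked to spare the sample stands in for a different condition where the sample behaves differently. For warm muscle it would matter greatly, because this same treatment quickens IIA kinetics at 37°C. Fragility would be a poor excuse, too. With ends fixed in glutaraldehyde, an initial contraction at 15°C and very small oscillations, about 95% of these fibres last three minutes at 37°C.

But my bath isn't standing in for anything warmer. The muscle being modelled is at 25°C, where slowing is the expected response, and a 37°C measurement would hand the modellers the wrong sign. I'll run it as planned and, if the fibres slow, report that effect for their 25°C model.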